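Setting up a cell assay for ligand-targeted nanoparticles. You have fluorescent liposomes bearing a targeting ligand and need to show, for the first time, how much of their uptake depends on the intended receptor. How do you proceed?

I'd compare uptake in receptor-positive cells and a matched knockout, using both targeted and ligand-free liposomes, and confirm with competition. The knockout is the strongest test because multivalent liposomes can resist free ligand, and adding a ligand can change nonspecific sticking. If you have no knockout, use siRNA or a negative line with and without transfected receptor. Check surface expression either way.

Match the liposomes for size, charge, PEG content and brightness, using about 0.2 mol% DiD, which transfers less readily than many dyes. Remove free dye and unconjugated ligand. An inactive ligand makes an even better particle control, if available.

Seed 24-well plates to reach about 70% confluence. Pilot 10, 30 and 100 µM total lipid for one and four hours at 37 °C in medium with 10% serum, then choose the lowest dose and shortest time giving a clear signal. For competition, add free ligand at 100 to 1,000 times its Kd, or blocking antibody at 10 to 20 µg/mL, 30 minutes beforehand and keep it present. Include untreated cells and an irrelevant competitor or isotype control.

Wash three times with cold buffer, detach, and measure median fluorescence in at least 10,000 live single cells. Run triplicates on three separate days. After subtracting autofluorescence, the receptor-dependent fraction is one minus the ratio of knockout to parental signal. Calculate the same for blocked versus unblocked cells. Ligand-free uptake should barely change in either comparison. If the knockout removes much more signal than free ligand does, try an excess of unlabeled targeted liposomes as the competitor.

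Flow counts surface particles too, so run a 4 °C arm to estimate binding and confirm internalization by confocal microscopy with a membrane stain. If targeting looks weak, repeat without serum before reformulating, since adsorbed proteins can mask the ligand.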